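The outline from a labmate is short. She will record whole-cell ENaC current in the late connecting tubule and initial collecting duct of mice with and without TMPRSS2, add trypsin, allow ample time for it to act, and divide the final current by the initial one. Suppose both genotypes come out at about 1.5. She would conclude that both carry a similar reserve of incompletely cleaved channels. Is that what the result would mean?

Matching final ratios would not establish matching reserves, or even show that trypsin acted in both groups.

With 20 µg/ml trypsin, a responding current in these tubules usually peaks within 3–5 minutes and declines afterward. Responses are clearest without TMPRSS2, so the knockout's 1.5 could be the remainder of a much larger rise. Meanwhile, current in this region increases slowly with no trypsin at all, for unknown reasons. The wild-type rise with trypsin is only about 40% and can be hard to tell from that run-up, so its 1.5 could be largely drift. Quite different time courses can end at the same number.

To make the comparison interpretable, she should revise the plan as follows.

1. Begin with a few treated and mock-treated cells per segment and genotype, each followed for 10–15 minutes, to find any peak and assess drift. If the peak is outside 3–5 minutes, as it might be at another dose, adjust the reading time for all groups.

2. Supplement every trypsin-free bath with 2 µg/ml soybean trypsin inhibitor as a precaution against carryover.

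3. Switch 4 µM amiloride off and on for the whole recording, and work out the amiloride-sensitive current, ΔI, per cycle.

4. Apply trypsin at zero, and normalize the reading at three minutes to the cycle one minute before addition: R = ΔI(+3)/ΔI(−1).

5. Repeat that schedule with a mock exchange for each segment and genotype. Take the matching mock mean away from each treated R, on the assumption that drift adds equally to both.

6. Display treated and mock time courses on shared axes, where clear activation stands out by its speed.

A corrected value near zero would mean no detectable activation beyond drift, while a larger value in knockouts would support a greater reserve of incompletely cleaved channels. She should replace the final ratio with this measure before comparing genotypes.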